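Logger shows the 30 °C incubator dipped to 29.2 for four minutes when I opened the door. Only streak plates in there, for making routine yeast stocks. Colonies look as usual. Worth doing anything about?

No, carry on and make your stocks as usual. A dip of 0.8 °C is normal when the door opens, and the agar will barely have cooled in four minutes. Yeast grows happily at 29.2 °C anyway, so there's no need to restreak or extend the incubation.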